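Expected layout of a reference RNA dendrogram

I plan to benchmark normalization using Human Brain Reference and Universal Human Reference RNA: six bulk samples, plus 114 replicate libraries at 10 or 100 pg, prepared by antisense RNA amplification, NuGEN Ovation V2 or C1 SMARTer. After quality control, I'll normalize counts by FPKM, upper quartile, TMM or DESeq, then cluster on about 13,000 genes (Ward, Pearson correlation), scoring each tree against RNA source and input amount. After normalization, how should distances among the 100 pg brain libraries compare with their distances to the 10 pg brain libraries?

Pearson distance responds to the relative pattern of counts across genes, which reflects both transcript abundance and how efficiently each transcript was captured and amplified. With identical brain RNA, lower input adds sampling noise and dropouts, so the 100 pg libraries might be expected to sit closest together.

However, the three protocols impose different gene-specific biases. Antisense amplification uses oligo-dT priming and in vitro transcription, Ovation adds random priming and isothermal amplification, and SMARTer uses template switching and PCR. Their preferences for length, GC content and polyadenylation can shift individual genes severalfold, reproducibly. Upper quartile, TMM and DESeq essentially apply one scale factor per library, which leaves Pearson correlation unchanged apart from small effects of log pseudocounts. FPKM adds a length correction shared across protocols, so it cannot remove their differences either.

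To change the tree, these biases need only rival the extra noise at 10 pg. That is likely, although dropout will be substantial among weakly expressed genes. If input had no effect at all, the brain libraries would still form clear protocol clusters, and any imbalance of inputs across protocols could masquerade as separation by amount.

The 100 pg brain libraries should therefore be closest to one another only within a protocol. They will probably often lie nearer to 10 pg libraries from their own protocol than to 100 pg libraries from another, with the 10 pg libraries more scattered. Label the trees by protocol, score input amount within each protocol, and do not count a missing 100 pg cluster as a normalization failure.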